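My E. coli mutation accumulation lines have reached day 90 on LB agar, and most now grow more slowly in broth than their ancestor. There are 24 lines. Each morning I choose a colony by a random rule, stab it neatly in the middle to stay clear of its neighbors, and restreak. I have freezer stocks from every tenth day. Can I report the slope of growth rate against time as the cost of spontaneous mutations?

Most people would fit that slope straight away, trusting random colony choice to have removed selection. However, the place you stab is also a selection. The middle is starved, which probably rewards survival over speed, and lines repeatedly founded from it tend to become slower and more stress tolerant than lines founded from the edge. Your slope probably overstates the cost. Moving to the edge would understate it.

For a cleaner estimate, restart from the ancestor. At the same colony age each day, collect all of the randomly chosen colony, out to its border. Vortex it in 1 mL of sterile PBS until evenly dispersed, then immediately streak a dilution that yields isolated colonies. Count viable cells per colony, N, now and then, and plot against generations at log₂N per transfer. Some selection during growth remains even so.

Switching now will not undo ninety transfers. Describe your present lines as center-picked, and test their heat and ethanol survival against the ancestor's. Improved survival would point toward selection. Too little is known to offer a correction factor.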